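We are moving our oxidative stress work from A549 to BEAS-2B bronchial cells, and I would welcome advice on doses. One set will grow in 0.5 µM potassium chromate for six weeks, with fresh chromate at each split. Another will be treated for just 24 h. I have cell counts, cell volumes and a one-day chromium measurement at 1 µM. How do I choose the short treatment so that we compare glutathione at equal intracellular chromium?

Most people would start with the one-day uptake and let it accumulate mathematically until division balances it. That assumes uptake per cell stays constant. In passaged A549 cells, the burden can instead settle around a third of the first-day level, even with fresh dosing and reduced growth. The evidence is narrow and the cause unknown, so BEAS-2B needs its own measurement.

Pilot your 0.5 µM culture for two weeks, sampling weekly and continuing if the level is still changing. Keep harvest density, medium volume and time since dosing constant. Divide each chromium amount by the product of cell number and mean cell volume, then subtract untreated background.

Your estimated short dose is 1 µM × pilot burden / one-day burden at 1 µM. Do not reject an answer below 0.5 µM. Try several doses on either side, at the pilot's harvest density, and interpolate.

At week six, confirm the match in sister flasks. Also sample a day after feeding and just before the next feed, since harvest readings can miss peaks.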